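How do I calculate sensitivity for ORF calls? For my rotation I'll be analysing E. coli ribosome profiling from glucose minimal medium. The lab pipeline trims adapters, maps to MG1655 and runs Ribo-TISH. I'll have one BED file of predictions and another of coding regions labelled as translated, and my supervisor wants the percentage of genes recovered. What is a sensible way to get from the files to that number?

You are about to turn a comparison of two lengths into a yes or no, so the answer depends on what you call a match. Whenever mere contact is enough, a detector that returns scraps looks as good as one that returns complete objects, and the total conceals the difference.

This matters with your pipeline because Ribo-TISH, which was developed on eukaryotes, mostly reports short ORFs nested inside bacterial genes. A default intersection counts every gene containing one as found, and can make your percentage about ten times too large. The other obvious approach, matching stops, also admits them, since an in-frame fragment necessarily terminates at its gene's stop.

Count a gene only when there is substantial overlap in both directions:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b predicted.bed | wc -l`

Here `-f 0.7` makes one prediction cover 70% of the gene, `-r` imposes the converse to reject overlong calls, `-s` matches strands, and `-u` counts each gene once. Divide by the number of translated genes.

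Then rerun at 0.01, which asks whether anything was called there, and at 0.9, which asks for nearly the right length. Give your supervisor all three figures, headed by the 70% one. If they differ widely, view some genes that pass only at 0.01 to confirm truncation.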